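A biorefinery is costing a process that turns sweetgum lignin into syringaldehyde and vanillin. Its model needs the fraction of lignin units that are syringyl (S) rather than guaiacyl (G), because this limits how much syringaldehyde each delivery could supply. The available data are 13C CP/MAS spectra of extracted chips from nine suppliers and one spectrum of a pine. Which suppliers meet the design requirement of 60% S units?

Each unit contributes two carbons, S at 153 ppm and G at 148.5 and 146.5 ppm. Composition changes only their amplitudes, so fit one representative spectrum, fix positions, widths and shapes, and refit amplitudes for each supplier. The areas give R = S/G = A(153) / [A(148.5) + A(146.5)]. The S fraction is R/(1 + R), so passing requires R ≥ 1.5.

Subtracting pine roughly halves R, probably because its 153 ppm shoulder removes S. A true 67% would then read about 50% and fail. Findings vary between laboratories, so verify borderline suppliers by HSQC.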